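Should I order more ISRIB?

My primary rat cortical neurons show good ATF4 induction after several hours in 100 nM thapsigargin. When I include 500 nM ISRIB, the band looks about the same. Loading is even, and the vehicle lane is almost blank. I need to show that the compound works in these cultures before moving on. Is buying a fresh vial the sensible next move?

Measure translation in the neurons before you buy anything. Treat for five hours, then switch to methionine-free medium with 50 µM homopropargylglycine for 30 minutes, keeping the drugs present. Attach a fluorophore by click chemistry and quantify it neuron by neuron, using a cycloheximide well to define the floor.

Your blot is compatible with perfectly good ISRIB. In this preparation, it can recover some of the lost protein synthesis and barely touch ATF4. The vanishing band you probably expected is what happens in cell lines such as HEK293. Nobody knows why neurons would differ, although their eIF2α phosphorylation might exceed what ISRIB can overcome.

Build the experiment around vehicle, stress alone, stress plus ISRIB, and stress plus the PERK inhibitor GSK2606414 at 2 µM. The inhibitor should knock ATF4 well down, proving that it can fall in your cells. That difference also means you shouldn't swap one compound for the other in later work. On the same day, put your current ISRIB on stressed HEK293 cells. If it fails to block ATF4 there too, then suspect the vial.

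Fix additional wells at around 6 and 24 hours and stain for ATF4 plus MAP2. After subtracting background, compare nuclear ATF4 in MAP2-positive and MAP2-negative cells. Expect a slight dip in neurons and clear suppression in their neighbors, a distinction that lysates hide.

Then work out (stress − stress with drug)/(stress − vehicle) for each measurement. Partial reversal for translation with hardly any for ATF4 means that your drug is working selectively. Back that up by seeing whether CHOP and heme oxygenase 1 also stay elevated.

There isn't much evidence on this yet, and labs get differing results, so let your own controls decide. If you change neuron type or soften the stress, recheck both outputs across a thapsigargin titration.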